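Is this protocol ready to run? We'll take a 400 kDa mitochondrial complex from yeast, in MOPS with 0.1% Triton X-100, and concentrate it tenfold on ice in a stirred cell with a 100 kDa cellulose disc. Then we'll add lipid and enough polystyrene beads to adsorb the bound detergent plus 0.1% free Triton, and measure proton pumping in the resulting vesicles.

**Best answer:** Not quite. A later dose is calculated on the premise that an additive passes a filter unchanged. Where the additive forms aggregates, their size relative to the rating doesn't establish that. Retention varies between devices and with the feed concentration, and the cause hasn't been identified.

Your bead dose carries that premise. If Triton is retained, its free level could lie anywhere up to about 1%. Too few beads could leave leaky vesicles, and you might decide that the complex pumps poorly. I can only suspect this for your detergent and cell.

Don't try to resolve it from the micelle's mass. DDM micelles are about 70 kDa, yet dilute DDM passes freely through a 50 kDa PES spin unit while accumulating in a 50 kDa cellulose one. Concentrate your 0.1% buffer tenfold with the same disc type, pressure and stirring. Measure Triton in the feed, retentate and filtrate by UV absorbance, diluting as necessary, and confirm that the amounts balance. Base the beads on that result plus bound detergent, and verify it on the real sample with an assay that tolerates protein.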